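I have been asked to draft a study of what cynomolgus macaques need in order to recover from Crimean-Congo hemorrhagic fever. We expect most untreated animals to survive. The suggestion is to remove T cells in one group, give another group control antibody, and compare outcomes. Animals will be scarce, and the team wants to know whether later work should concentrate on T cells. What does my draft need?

What would I conclude if both groups lived? I could say very little. In mice without type I interferon receptors, a normally survivable infection with this virus becomes mostly fatal after CD4 or CD8 depletion, yet survival is better when both are removed. Even mouse results vary from lab to lab, so for macaques this is something I have to check.

That means control, CD4, CD8 and combined arms from the beginning, matched for sex, cohort and total antibody. Doubling the groups is costly, but adding arms later would confound depletion with cohort. I need a regimen validated in macaques and tissue confirmation of its selectivity, especially as anti-CD8α also removes their NK cells.

Small groups will give wide survival intervals. I'll therefore follow weight recovery and late viral RNA, remembering that late samples represent survivors and need not contain infectious virus. A change in those outcomes alone would justify pursuing T cells, while an imprecise null would not justify dropping them.

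I'll propose four arms, sized to detect worthwhile differences in recovery and clearance.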